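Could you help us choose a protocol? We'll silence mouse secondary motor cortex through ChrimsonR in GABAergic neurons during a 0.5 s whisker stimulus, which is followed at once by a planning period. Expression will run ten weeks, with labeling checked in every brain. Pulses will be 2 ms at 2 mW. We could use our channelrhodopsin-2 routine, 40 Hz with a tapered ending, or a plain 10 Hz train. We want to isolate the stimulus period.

Poor expression is the usual fear, but ten weeks and a check of every brain cover that reasonably well.

What separates your options is how much drive they deliver just before a period that must stay intact. It is natural to think that suppression fades as quickly as channels close and synaptic currents decay, and must be topped up constantly. Yet a whole circuit can recover much more slowly, so frequent topping up may add little except an aftereffect.

For you, that aftereffect would land on planning, and a planning deficit would be recorded as a sensory one. The taper is there to soften rebound firing. You shouldn't count on it to remove persistent inhibition.

I would begin with the 10 Hz train. When ChrimsonR drives GABAergic neurons in this region, pulses 100 ms apart can be enough for complete silencing, and faster ones can keep it inhibited after the light is off. This is unexplained and rests on little data, so confirm it with an optrode in awake mice at ten weeks of expression. Compare 5, 10, 20 and 40 Hz, watching both the gaps between pulses and the return to baseline. Raise the rate if spikes reappear in the gaps, and lower it if inhibition lingers. Keep the slowest train that silences almost fully and releases the cortex promptly, adjusting power or pulse width if none does both.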